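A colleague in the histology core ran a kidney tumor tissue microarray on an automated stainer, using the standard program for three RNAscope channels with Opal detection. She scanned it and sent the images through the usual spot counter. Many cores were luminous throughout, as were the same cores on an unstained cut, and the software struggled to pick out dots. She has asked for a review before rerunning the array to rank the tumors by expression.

Most people would first bleach the slide before loading it, which leaves the program uninterrupted. Unfortunately, alkaline peroxide ahead of hybridization compromises staining, likely by attacking the RNA, and weakly expressing cores could be ranked as negative. Waiting until the run ends puts the fluorophores at risk.

She should instead split the program between AMP3 and the first HRP step, when the amplification trees are complete and robust enough to leave countable dots. Everything earlier, including the kit's peroxide block, stays unchanged. At the break, she should rinse the slide in PBS and place it flat in a transparent dish of newly mixed 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. After 30 minutes on a white lightbox, it needs generous rinses in sterile deionized water and wash buffer before detection resumes.

Because signal retention has not been quantified, she should first try spare cuts with POLR2A and dapB, treated and untreated, under one scanner profile. She wants dimmer tissue, unchanged POLR2A counts and empty dapB images. Falling counts call for a briefer bath.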